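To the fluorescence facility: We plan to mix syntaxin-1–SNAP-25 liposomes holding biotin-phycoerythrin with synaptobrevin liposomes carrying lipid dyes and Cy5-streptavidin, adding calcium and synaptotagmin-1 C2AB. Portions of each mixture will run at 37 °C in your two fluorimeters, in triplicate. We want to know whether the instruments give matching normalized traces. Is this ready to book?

Reply: Every run uses one probe arrangement, and repeats cannot expose an error that comes from a choice they all share. In brain imaging, the neural network layer that best matches a region can replicate across listeners, yet change with the comparison metric.

Your reaction has such a dependence. Both lipid and content signals can be much weaker with the probes reversed, so anyone quoting an extent of fusion needs both orientations on matched liposomes.

To mislead you, however, the orientation would have to differ between the things compared, or the amplitude would have to be read as fusion. Your two instruments will see the same mixture, so any labeling effect reaches both equally. Go ahead with the single orientation, normalize both sets of traces alike, and overlay them.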